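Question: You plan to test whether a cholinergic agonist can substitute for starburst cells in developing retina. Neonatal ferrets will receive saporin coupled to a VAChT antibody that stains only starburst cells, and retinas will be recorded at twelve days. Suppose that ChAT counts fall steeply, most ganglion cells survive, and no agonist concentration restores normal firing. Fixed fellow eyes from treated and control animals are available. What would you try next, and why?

Model answer: A replacement experiment assumes that we know what was removed. Here that knowledge comes from a staining pattern and counts of just two populations. Because killing depends on how living cells take up and withstand a toxin, a lesion can be much broader than the pattern suggests. Replacing one component may then leave other deficits untouched.

The agonist replaces only cholinergic stimulation, whereas VAChT-saporin in neonatal ferrets can destroy as large a fraction of horizontal cells as of starburst cells. Neither the mechanism nor the consequence for firing is established. It would therefore be premature to conclude from the failed rescue that starburst cells supply something an agonist cannot, such as patterned release or another transmitter.

Before trying more drugs, I would cut the fixed eyes vertically and inspect every layer at matched eccentricity. I would stain for ChAT, calretinin and Brn3a, with DAPI to measure thickness. Horizontal cells, at the outer margin of the inner nuclear layer, need a separate count. For each class I would calculate 1 − (treated density / control density), using animals as replicates, and confirm a horizontal cell deficit with calbindin. If another class is substantially depleted, I would repeat the rescue using an independent, more selective starburst manipulation before interpreting its failure.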